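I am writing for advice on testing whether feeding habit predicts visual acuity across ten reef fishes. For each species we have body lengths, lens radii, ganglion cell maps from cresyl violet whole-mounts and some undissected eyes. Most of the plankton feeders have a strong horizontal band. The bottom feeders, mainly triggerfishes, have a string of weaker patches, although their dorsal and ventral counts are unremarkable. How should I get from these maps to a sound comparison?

Your first task is to establish whether those patches belong to the fish or to the preparation. Triggerfishes have thick vitreous, which can adhere most stubbornly over the central meridian and keep stain from the densest cells. A streak then appears broken and can lose half to two thirds of its peak count, while dorsal and ventral values stay normal. Because your triggerfishes fall in one feeding group, this could create an ecological difference that does not exist.

1. Inspect every slide, comparing the meridian with the periphery. Well-stained cells lying far apart are truly sparse. Mark faint regions as missing data.
2. Replace any retina whose faint regions overlap the probable streak or peak. This matters most, as neither denser sampling nor statistical adjustment recovers unseen cells.
3. For replacements, remove the vitreous thoroughly without scraping the cell layer. Recheck the centre and meridian, note remnants, and allow for several failures.
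4. Mount ganglion side up, dry overnight in formalin vapour, stain, and repeat the inspection.
5. Count about 200 sites, seeking a coefficient of error below 0.1, then resample the peak at half the grid size.
6. Include displaced amacrine cells if they are indistinguishable, and state this. A uniform deduction tends to understate the peak.
7. Calculate f = 2.55 × lens radius in millimetres and a = arctan(1/f) in degrees. With peak density D in cells/mm², acuity is √D/(2a) cycles/degree.
8. Check against cone maps and similarly sized relatives. Shallow reef fish typically reach 4–27 cycles/degree. Behavioural acuity above your estimate suggests missed cells.
9. Model acuity against feeding habit using only accepted retinas, accounting for body size and relatedness.

Weak staining beneath vitreous is directly observable, but the size of the resulting error rests on limited evidence, so do not multiply old counts by a correction factor. Let clean preparations decide, and keep the patches if they recur under even staining.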